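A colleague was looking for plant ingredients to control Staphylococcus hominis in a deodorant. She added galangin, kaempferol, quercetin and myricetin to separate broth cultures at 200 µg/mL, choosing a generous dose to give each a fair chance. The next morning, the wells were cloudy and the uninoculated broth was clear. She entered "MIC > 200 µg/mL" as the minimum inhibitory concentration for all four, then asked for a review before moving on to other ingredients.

The entries claim more than the plate can show. Against Staphylococcus aureus, some flavonols inhibit within a narrow window, and growth returns at only two to four times the MIC. A high dose may delay growth for hours yet look like the control by morning. Her dose could have overshot such a window. It could also have been too low, since other flavonols need more, and myricetin can kill at high concentrations without regrowth.

The growth-curve evidence for reversal comes from one S. aureus strain, its cause is unsettled, and laboratories disagree even about individual compounds. She should check what happens in S. hominis as follows.

1. Prepare twofold dilutions from 512 to 8 µg/mL and read every well. Wider spacing could skip a window altogether.
2. Give each flavonol its own series, with equal solvent throughout. One compound's active range cannot locate another's.
3. Include cell-free compound blanks at each concentration, since color and precipitate can resemble growth. From the optical densities, calculate percent inhibition as 100 × [1 − (test − compound blank)/(solvent control − medium blank)].
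4. Keep any compound that reaches about 50% inhibition at any dose, even if higher doses fail. Averaging across doses or forcing a sigmoid fit could hide the activity.
5. Test those compounds across 2–512 µg/mL, going lower if the bottom well is inhibited. Report the lowest concentration that reproducibly prevents growth, along with any higher ones that allow it.
6. Repeat any series that reverses, reading optical density at 600 nm hourly for 24 hours. This separates a real window from a pipetting slip and exposes temporary inhibition.

For now, provided the cloudiness was growth, her entries should read "no inhibition at 200 µg/mL after T hours; MIC not determined," with her incubation time filled in. A greater-than value requires growth throughout a dilution series.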